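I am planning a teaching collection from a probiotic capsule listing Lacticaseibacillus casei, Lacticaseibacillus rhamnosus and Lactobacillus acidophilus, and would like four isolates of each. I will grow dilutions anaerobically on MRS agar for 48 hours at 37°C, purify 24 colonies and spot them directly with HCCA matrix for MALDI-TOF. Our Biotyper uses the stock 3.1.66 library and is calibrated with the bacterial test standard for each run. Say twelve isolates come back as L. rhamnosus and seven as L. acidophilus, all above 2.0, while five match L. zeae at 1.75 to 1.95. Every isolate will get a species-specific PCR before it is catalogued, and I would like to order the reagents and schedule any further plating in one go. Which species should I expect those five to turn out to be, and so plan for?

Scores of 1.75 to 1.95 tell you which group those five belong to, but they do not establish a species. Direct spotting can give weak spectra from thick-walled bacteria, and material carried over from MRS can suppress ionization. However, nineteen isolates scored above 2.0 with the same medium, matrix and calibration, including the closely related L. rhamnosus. Even so, L. rhamnosus is what I would expect the five to be. That expectation comes from limited experimental evidence on how this stock library behaves, and nothing in your scores alone would reveal it. With direct spots of probiotic isolates, it names most L. rhamnosus correctly but can call roughly a quarter L. zeae, typically below 2.0. The reason has not been established, and the pattern may not carry over to every laboratory, so keep the five unnamed until they have had a rhamnosus PCR that excludes L. zeae and L. casei.

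The consequence is that you probably have no L. casei among your 24 colonies. It could be a minor component or no longer viable, and the strain sold under that name may really be L. paracasei. Put assays for both of those species in the same order as your acidophilus reagents and enough rhamnosus reagents for seventeen isolates.

Schedule another round of plating as well. Test pooled growth from one plate with the casei and paracasei assays to learn whether either is growing, and if so, screen colonies from its duplicates until you have your four.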